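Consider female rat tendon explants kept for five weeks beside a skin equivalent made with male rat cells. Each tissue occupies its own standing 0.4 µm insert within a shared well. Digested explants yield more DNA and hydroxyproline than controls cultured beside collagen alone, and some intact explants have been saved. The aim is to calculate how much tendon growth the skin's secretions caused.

A digest pools every cell present, so the measured DNA difference is

ΔD = ΔR + S,

where ΔR is the change in tendon DNA and S is DNA from skin cells. Reading ΔD as growth assumes S = 0. Yet fibroblasts can colonize an adjacent insert in about three weeks. Evidence for this is thin and varies among labs, so S needs checking locally.

Both tissues produce spindle cells and collagen I, but only the source carries a Y chromosome. Therefore:

1. Image explants before rinsing, and retain their surface layers.
2. Estimate the male DNA fraction, f, by Y-specific qPCR against mixtures of source and unexposed tendon DNA, including each alone.
3. For total DNA D, calculate S = fD, then ΔR = ΔD − S.

Subtraction cannot assign the collagen or remove growth triggered by contact. Hence, report the fraction of marker-positive wells and compare effects with and without them. Test soluble action separately with filtered conditioned medium, remembering that failure is inconclusive.

If S remains unknown, the data show a co-culture effect in which contact remains possible.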